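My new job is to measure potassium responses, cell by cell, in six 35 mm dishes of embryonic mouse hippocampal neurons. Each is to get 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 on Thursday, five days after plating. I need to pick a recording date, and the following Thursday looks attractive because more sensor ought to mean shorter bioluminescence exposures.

Thinking it through, I can't afford seven days. This dose leaves Orange CaMBI 110 extensively aggregated by the fifth, and neurons with fluorescent puncta are poor light emitters that don't answer stimulation.

My first choice is BRIC plus 100 µM diphenylterazine, which avoids the puncta and gives bigger responses. If I'm tied to the existing virus, I need Monday, day 4, using 100 µM furimazine and about 30 mM final potassium. I'd reject punctate cells by fluorescence before seeing any traces and report their share. I'll request BRIC and reserve Monday.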